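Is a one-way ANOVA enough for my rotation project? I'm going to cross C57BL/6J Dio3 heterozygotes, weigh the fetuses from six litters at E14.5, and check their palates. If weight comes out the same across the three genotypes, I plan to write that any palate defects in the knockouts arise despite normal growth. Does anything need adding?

Add wild-type × wild-type matings for the same E14.5 collection, run concurrently with breeders from your colony matched for age and parity. In your intercross, all three genotypes are about equally underweight at that stage, so your ANOVA could find nothing while every group is too small. Some wild-type littermates even have palate and heart defects.

Weigh and score four groups, leaving the two kinds of wild type unpooled. Test genotypes within litters, then compare litter means between crosses. Use that second comparison to decide whether "normal growth" belongs in your report.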